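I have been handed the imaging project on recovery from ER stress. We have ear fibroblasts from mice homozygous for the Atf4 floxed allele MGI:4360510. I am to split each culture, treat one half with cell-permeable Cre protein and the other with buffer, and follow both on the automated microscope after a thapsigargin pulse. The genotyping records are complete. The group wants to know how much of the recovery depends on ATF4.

My pairing only helps if the buffer wells make ATF4. This allele has been reported to act as a null without Cre, because its loxP cassette disrupts the splice donor after exon 1. I could be imaging two knockouts, however good the recombination PCR looks. The protein evidence comes from one tissue in one colony, so I should test our cells.

First I will sequence across both insertions and align the reads with normal Atf4. Then I need fibroblasts from wild-type and homozygous littermates, none exposed to Cre. Resting cells have too little ATF4 to tell me anything, so I will blot after thapsigargin and confirm the stress by Xbp1 splicing.

After subtracting background and correcting for loading, I will divide the homozygote signal by the wild-type signal. Near one, with healthy donor mice and protein loss after Cre, I can proceed. A partial value means wild types on every plate. Near zero, I will switch to knockdown in wild-type cells. If even the wild types are blank, my assay needs fixing.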